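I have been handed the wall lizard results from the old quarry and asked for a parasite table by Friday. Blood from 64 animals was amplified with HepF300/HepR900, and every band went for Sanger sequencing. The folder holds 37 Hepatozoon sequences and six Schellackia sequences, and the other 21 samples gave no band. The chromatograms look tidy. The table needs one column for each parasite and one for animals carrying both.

I can't fill in the Hepatozoon column for those six yet. Although these primers were designed for Hepatozoon, they favor eimeriorinids such as Schellackia when both are present, so a lizard carrying both can give a spotless Schellackia trace. With Hepatozoon this common, that is quite plausible.

I'll enter "Schellackia present, Hepatozoon undetermined" and rerun the six with the hemogregarine-specific HEMO primers, sequencing any products. Gamonts on a smear would also establish hemogregarine infection, but only a negative independent molecular test earns "not detected." The co-infection column waits until then.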